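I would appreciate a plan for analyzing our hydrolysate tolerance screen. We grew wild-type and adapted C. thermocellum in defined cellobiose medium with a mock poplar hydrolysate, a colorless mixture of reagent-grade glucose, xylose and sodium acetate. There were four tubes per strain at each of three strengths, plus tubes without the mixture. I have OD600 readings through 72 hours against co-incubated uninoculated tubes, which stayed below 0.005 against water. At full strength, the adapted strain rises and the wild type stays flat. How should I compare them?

You can compare them directly from the readings you have. With real pretreatment liquor, a flat trace needs extra care, because this organism can fade the brown background enough to offset the turbidity of new cells. One then needs a reading of each culture's own supernatant or a separate biomass assay. However, cells cannot remove more absorbance than the medium has. Your mixture is colorless and the complete medium reads below 0.005, so there is practically nothing to fade. The uninoculated tubes are suitable blanks.

First, plot every tube's blanked OD600 against time, using the blank for the matching strength. Leave readings above the photometer's linear range out of any fits.

Second, confirm that both strains grew in the tubes without the mixture. That establishes that the inocula were healthy and gives each strain its own baseline.

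Third, subtract each tube's starting value from its later values. Count a condition as growing when the increase exceeds the scatter among its four replicates.

Fourth, for each growing tube, fit a straight line to the natural logarithm of blanked OD against time during exponential growth. Use the blanked readings themselves here, without subtracting the starting value. The slope is the specific growth rate. Note the lag and the maximum OD as well.

Fifth, divide each rate by the same strain's mean rate without the mixture. Compare these relative rates between strains at each strength, showing the mean and spread. This keeps a generally faster strain from being mistaken for a more tolerant one.

If its controls grew, describe the wild type as showing no detectable growth at full strength within 72 hours. A later start remains possible, so include that time limit. State also that the result concerns your defined mixture, since real hydrolysate contains additional inhibitors.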